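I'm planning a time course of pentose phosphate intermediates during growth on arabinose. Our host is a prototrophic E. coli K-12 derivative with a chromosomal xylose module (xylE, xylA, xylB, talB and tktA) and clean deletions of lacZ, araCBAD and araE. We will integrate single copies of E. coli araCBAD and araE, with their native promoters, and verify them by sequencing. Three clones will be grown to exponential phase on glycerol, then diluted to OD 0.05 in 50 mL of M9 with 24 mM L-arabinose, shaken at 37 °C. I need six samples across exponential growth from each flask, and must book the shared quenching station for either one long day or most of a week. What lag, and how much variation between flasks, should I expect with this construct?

What should this strain be once the genes are restored? It should behave much like an ordinary arabinose-positive K-12, unless the reconstruction leaves out something the wild type uses.

Is anything missing? AraC supplies regulation, AraE supplies uptake, and AraA, AraB and AraD lead to xylulose 5-phosphate. The high-affinity transporter AraFGH is not among the stated deletions, and AraE should suffice at this concentration anyway. The host is prototrophic, and losing lacZ is irrelevant.

Could the new location or the xylose module interfere? Position can shift expression modestly, but these are sequence-verified single copies with their own promoters and regulator. Extra transaldolase and transketolase may change the pools I measure, but should not block flux. No xylose is present to compete, and I see nothing that requires a mutation before growth can begin.

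Does good growth on glycerol guarantee a quick start on arabinose? Not by itself, because the ara genes will be uninduced. However, glycerol causes little catabolite repression, and exponential cells can induce these genes within tens of minutes.

Might only some cells switch on, making flasks diverge? That all-or-none behaviour belongs to low, subsaturating arabinose concentrations, and 24 mM is far above them. Each inoculum also contains far too many cells for chance induction events to set the timing.

Will six samples fit into a day? Going from OD 0.05 to 0.8 is a factor of 0.8/0.05 = 16, or four doublings. Assuming 1 to 1.5 hours each, that takes 4 × 1 = 4 to 4 × 1.5 = 6 hours. Even with a two-hour lag, I would finish in about 6 + 2 = 8 hours.

So what would I book? I would take the one long day. I expect a lag from barely detectable to about two hours, with the three flasks reaching a given density within roughly an hour of each other, and I am about 90 percent sure the sampling will fit.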